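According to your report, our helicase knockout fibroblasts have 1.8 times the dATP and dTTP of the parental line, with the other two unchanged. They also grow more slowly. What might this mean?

My first guess is a change in cell cycle distribution. dNTP pools are much larger in S phase, and cells lacking a helicase may spend longer there while dividing more slowly. That would usually raise dCTP and dGTP somewhat too, so it may not be the whole explanation.

The next possibility is a real imbalance associated with replication stress, through reduced consumption or altered synthesis and breakdown. If replication slows while ribonucleotide reductase keeps working, unused dNTPs can accumulate, and all four needn't rise together. This varies between systems, so check whether your knockout incorporates less EdU per S phase cell. Such an imbalance could itself impair replication, but these data can't show whether it causes the slow growth. If the knockout is a single clone, clonal variation is also a serious candidate.

I'd start with a 30 minute pulse of 10 µM EdU and flow cytometry with a DNA stain, harvesting both lines at matched, subconfluent density. Measure pools per intact cell in parallel across three independent cultures. Record cell size too, since larger cells inflate values per cell, and check the scatter for dCTP and dGTP, which could hide a modest rise.

If the S phase fraction is higher, compare cultures enriched for S phase. If it's similar or lower, blot for RRM2, RRM2B, TK1, SAMHD1 and phosphorylated CHK1, and measure fork speed with DNA fibres. Before attributing the change to the helicase, confirm it in a second clone or reverse it by restoring the gene.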